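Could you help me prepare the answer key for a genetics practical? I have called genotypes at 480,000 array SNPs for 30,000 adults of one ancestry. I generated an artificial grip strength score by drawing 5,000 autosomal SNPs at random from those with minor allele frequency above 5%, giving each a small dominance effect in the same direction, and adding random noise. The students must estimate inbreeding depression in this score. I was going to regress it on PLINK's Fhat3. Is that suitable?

Yes, keep Fhat3, also called F_UNI. It runs into trouble when depression comes from rare recessive alleles. Chance homozygosity at common markers then dilutes its slope, and the genome fraction in long homozygous runs, F_ROH, is the better predictor.

Your causal loci, however, were drawn from the common SNPs themselves. Homozygosity there changes the score whether it arose through chance or recent shared ancestry, so restricting attention to long runs would discard real signal.

1. Keep autosomal SNPs above 5% minor allele frequency, and exclude SNPs and people missing over 3% of calls.
2. Run `--ibc` and take the Fhat3 column.
3. Regress the score on Fhat3 and ten principal components. Age and sex played no part in your simulation.
4. Report the slope and its confidence interval as the effect per unit inbreeding.

Findings on which estimator suits real traits are mixed, so have the students check this case. They can repeat the simulation and compare the average slope with the depression implied by your assigned effects.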